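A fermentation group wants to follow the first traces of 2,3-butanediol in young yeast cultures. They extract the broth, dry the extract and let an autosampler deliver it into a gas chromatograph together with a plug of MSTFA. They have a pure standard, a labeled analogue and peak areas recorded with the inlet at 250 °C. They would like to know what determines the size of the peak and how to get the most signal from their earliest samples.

Write the area as A = k × n × c × t, where k is detector response, n is amount injected, c is the fraction silylated and t is the fraction transferred.

Heating speeds reaction and aids transfer. However, MSTFA boils near 130 °C, so a hot liner probably loses reagent before c grows large. The product c × t should therefore peak at an intermediate temperature. For chloropropanols, that is around 100 °C, and even there it is below one half.

To measure it, heat equal volumes of standard and MSTFA at 70 °C for 60 minutes, unpierced, making c essentially one. Then apparent yield is (A/n) for co-injection divided by (A/n) for this reference. A labeled analogue shares c and t, so its ratio cancels them. Use it for quantification, and optimize on raw areas.

Reaction and transfer can also be favored in turn. Starting at 60 °C, ramping at 2 °C/s to 250 °C and allowing 120 seconds splitless may recover half or more.

This mechanism is inferred, findings differ across laboratories, and butanediol may behave differently. Scan both sides of 100 °C in quadruplicate, then choose by yield and precision.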